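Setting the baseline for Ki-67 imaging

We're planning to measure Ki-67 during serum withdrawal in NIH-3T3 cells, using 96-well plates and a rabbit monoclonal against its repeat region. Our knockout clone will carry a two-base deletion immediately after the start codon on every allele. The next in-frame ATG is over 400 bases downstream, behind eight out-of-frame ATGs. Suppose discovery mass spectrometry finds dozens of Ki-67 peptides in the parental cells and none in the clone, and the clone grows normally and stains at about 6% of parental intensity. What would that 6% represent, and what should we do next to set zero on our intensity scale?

The deletion leaves the gene transcribed, so begin with what happens to its message. Some may be destroyed because of the premature stop, but stops near the beginning often escape that surveillance. Most ribosomes will start normally, enter the wrong frame and finish quickly. A few may scan past or restart afterwards. Eight out-of-frame ATGs should divert most of those, but they need not catch every one, and altered splicing could bypass the obstacle altogether.

A ribosome reaching the next in-frame ATG would make Ki-67 lacking roughly its first 140 residues. That protein would retain the repeats your antibody recognises and the far end that binds chromatin. It could therefore sit in the nucleus, survive fixation and washing, and stain like the full protein.

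Would mass spectrometry have seen it? Discovery runs preferentially identify abundant peptides, so a protein reduced about seventeenfold can go from dozens of identifications to none. That result supports strong depletion without establishing absence. Normal growth does not settle it either, since cells can proliferate without Ki-67.

Autofluorescence and nonspecific antibody binding could also supply some or all of the 6%. Omitting the primary antibody would miss its own nonspecific binding, and starved cells may retain real Ki-67, so neither defines zero. The distinction matters because serum withdrawal takes you into this low range, where subtracting real protein would erase the signal you want to measure. You need cells that cannot make the antibody's target.

The 6% probably includes shortened Ki-67 on top of ordinary background, although this is unproven and I cannot tell you the proportions. Do not set zero with this clone. Delete the whole repeat-coding region, confirm its loss from every allele, and use those cells, stained identically on each plate, as your zero.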